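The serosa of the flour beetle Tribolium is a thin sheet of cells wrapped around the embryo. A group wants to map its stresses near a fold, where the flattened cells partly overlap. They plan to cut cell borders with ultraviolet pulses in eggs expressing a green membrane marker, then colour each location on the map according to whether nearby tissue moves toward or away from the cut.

Start with what is measured. For a cut at c, tissue at p moves by v. Since c−p points toward the cut, cos θ = v·(c−p)/(|v||c−p|) is positive for inward movement and negative for outward movement.

That sign says nothing about what was destroyed. A pulse causes damage over some distance r, and flat, overlapping cells can place a nucleus within r of a border. In the fly amnioserosa, nuclear hits accompany outward movement in otherwise inward-moving tissue. A negative cosine therefore has two possible readings, and a membrane marker cannot separate them.

To remove the ambiguity, require every nucleus to lie farther than r from the focus. Estimate r from pilot cuts, label nuclei in red, and select sites from a stack taken just before firing. Afterwards, image again, judge nuclear damage without knowing the direction, and report hits apart from the map.

The fly correlation may not hold in beetles, so compare cuts placed over and away from nuclei. Mark a region as possibly tensed only where outward movement persists without hits.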